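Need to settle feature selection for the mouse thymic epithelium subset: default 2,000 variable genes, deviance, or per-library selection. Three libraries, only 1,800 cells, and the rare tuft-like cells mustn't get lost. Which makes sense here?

I'd use deviance, taking the top 2,000 genes from the subset's raw counts with scry's devianceFeatureSelection and library as the batch. It avoids dependence on normalisation and uses all 1,800 cells. Per-library selection is the weakest choice here, since roughly 600 cells each gives noisy rankings, and a consensus can drop markers of cells that are scarce in some libraries. It is mainly worthwhile when strong batch effects dominate.

No method guarantees rare markers a place, so check for Pou2f3, Trpm5, Dclk1, Gnat3, Avil, Gng13 and L1cam, and add any that are detected but missing. Score cells for that signature before clustering so that you can follow them, and check that QC hasn't already removed any.

Start with 20 to 30 PCs, 10 to 15 neighbours and a resolution around 0.8. Neighbour count may matter more than feature selection, since Seurat's default of 20 can absorb a population of a dozen cells. If shared cell types separate by library, look for a few unrelated genes shifting in all of them, such as Cmss1, Cdk8, Gm42418 and Malat1, and drop those from the features as likely artifacts. Integrate only if the separation remains.

Run the default 2,000 variable genes once as a comparison. Tuft-like cells are distinctive enough that it will probably find them too, in which case keeping your existing pipeline is fine. If they are too few to cluster either way, annotate them by coexpression of several markers rather than raising the resolution until everything fragments.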